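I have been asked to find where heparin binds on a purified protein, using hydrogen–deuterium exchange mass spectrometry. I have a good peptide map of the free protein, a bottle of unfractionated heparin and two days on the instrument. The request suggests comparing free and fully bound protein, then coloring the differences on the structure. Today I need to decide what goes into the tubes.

My instinct is to saturate, but long chains collect several proteins and may aggregate them. Even equimolar heparin could protect everything and cost me peptides. I'll start with five proteins per chain, so heparin in mg/mL equals protein µM × chain kDa / 5000. Alongside, I'll label 2:1 and heparin-free samples, including a point at 30 seconds or less, before the difference fades. I'll keep the least heparin giving repeatable, localized protection with good coverage, adding more gradually if nothing changes. Experience varies between labs, so my deuterated pilot must settle the ratio.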